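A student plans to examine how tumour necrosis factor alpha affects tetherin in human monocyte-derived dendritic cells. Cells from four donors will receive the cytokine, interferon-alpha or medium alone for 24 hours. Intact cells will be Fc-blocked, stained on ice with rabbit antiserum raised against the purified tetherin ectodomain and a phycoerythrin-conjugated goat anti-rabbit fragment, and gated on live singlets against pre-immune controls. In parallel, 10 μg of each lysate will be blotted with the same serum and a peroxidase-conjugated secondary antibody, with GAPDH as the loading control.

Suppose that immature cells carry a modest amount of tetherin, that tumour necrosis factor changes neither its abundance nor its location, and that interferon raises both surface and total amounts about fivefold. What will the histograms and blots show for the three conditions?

The medium and tumour necrosis factor histograms will overlap, both lying modestly to the right of their pre-immune controls, while the interferon histogram will lie clearly further right. On the blots, medium and tumour necrosis factor will give similarly faint tetherin signals and interferon a signal roughly five times stronger, with even GAPDH across the lanes. Absolute levels will vary among the four donors, but each should show this pattern.

Intact cells stained on ice expose only their surface tetherin to the antiserum, so phycoerythrin fluorescence follows surface abundance. A fivefold rise moves the specific signal about 0.7 of a decade along a logarithmic axis. The raw medians will differ by somewhat less, because both include background. For example, a background of 100 units and an untreated reading of 300 would give about 1,100 after interferon.

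Tumour necrosis factor can partly mature dendritic cells, which raises the question of whether altered Fc receptor levels or autofluorescence could mimic a change in tetherin. That would require a sizeable change in background that went unrecognised. Here Fc receptors are blocked, the secondary reagent is a fragment, dead cells are excluded, and the pre-immune controls reveal any remaining shift, so the comparison holds.

The blot measures surface and intracellular tetherin together. A polyclonal serum against the ectodomain will normally recognise the denatured protein as well as the native form. Because tetherin is variably glycosylated, it should appear as a broad band or cluster at roughly 25 to 40 kDa under reducing conditions. With unsaturated exposures, the whole cluster normalised to GAPDH will give relative values of about 1 for medium, 1 for tumour necrosis factor and 5 for interferon.

The interferon response shows that both assays can detect an increase, making the unchanged tumour necrosis factor samples an informative negative result at this dose and time.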